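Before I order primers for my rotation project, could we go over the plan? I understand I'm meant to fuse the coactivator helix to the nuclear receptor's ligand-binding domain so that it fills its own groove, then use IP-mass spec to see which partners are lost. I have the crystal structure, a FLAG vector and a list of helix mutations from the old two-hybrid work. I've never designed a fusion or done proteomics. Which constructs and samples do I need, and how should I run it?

I'd make four FLAG constructs: the ligand-binding domain alone, the helix fusion, the same fusion with a scrambled helix, and GFP for background. In the scramble, keep the composition and linker but break the spacing of the conserved leucines so they no longer share a helical face. The strongest two-hybrid mutation is an optional fifth, but it may still fill the groove once tethered at high local concentration. Your key comparison is between the fusions, since groove-dependent partners should disappear with the intact helix and return with the scramble.

Put FLAG at the N-terminus and the helix at the C-terminus. Measure the path from the domain's end to the bound helix's start in your structure, and allow slack. A glycine/serine linker of 15 to 20 residues usually works. When designing primers, remove the domain's stop codon and add one after the helix.

Neither control is guaranteed inert. Before any proteomics, check by blot, under your final IP conditions, that expression is similar and that a known coactivator co-precipitates equally with the control fusion and unfused domain, but not with the intact fusion. Keep agonist in the medium and buffers if your receptor needs it. If blocking is weak, try a longer linker or tighter-binding helix. If the scramble blocks, test another scramble and the linker alone.

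Then prepare four independent replicates per construct, starting with one 15 cm dish each. Lyse in 150 mM salt and 0.5% NP-40 with protease inhibitors and Benzonase, bind to anti-FLAG beads for two hours at 4 °C, and finish with detergent-free washes. Talk to the facility now about on-bead digestion and label-free quantification, and normalise the receptor samples to bait recovery.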